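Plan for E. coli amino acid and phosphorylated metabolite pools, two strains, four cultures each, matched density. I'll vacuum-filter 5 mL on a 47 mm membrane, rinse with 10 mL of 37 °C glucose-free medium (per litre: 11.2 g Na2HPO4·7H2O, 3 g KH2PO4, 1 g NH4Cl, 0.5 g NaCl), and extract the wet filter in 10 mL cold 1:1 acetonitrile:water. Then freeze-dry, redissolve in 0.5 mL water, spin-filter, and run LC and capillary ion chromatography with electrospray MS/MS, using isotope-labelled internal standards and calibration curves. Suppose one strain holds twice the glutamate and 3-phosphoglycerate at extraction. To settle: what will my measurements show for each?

I first want to know what travels with the wet filter. The rinse contains about 64 mM phosphate and over 110 mM sodium plus potassium. If the membrane retains roughly 0.1 to 0.3 mL, the final extract contains about 13 to 40 mM phosphate, since neither freeze-drying nor spin-filtering removes it. Assuming an OD near 1, I estimate 3-phosphoglycerate at roughly 10 to 20 µM, a thousandfold less.

Can the standards cope? A co-eluting isotopologue corrects proportional suppression, but cannot restore a lost peak or resolve merged isomers. Glutamate is abundant and should keep a usable LC signal. The capillary ion column has little capacity, however, and its suppressor removes cations while leaving phosphate. That load is likely to shift and broaden nearby peaks, including 3-phosphoglycerate, suppress their ionisation and worsen separation from 2-phosphoglycerate. Clean calibration solutions would not reveal this.

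I also wonder about the glucose-free rinse, because glycolytic pools change within seconds. That affects how well the extract represents growing cells, but cannot alter a twofold difference already present at extraction.

I expect glutamate to show about twofold, while 3-phosphoglycerate will probably give weak, distorted peaks and an unreliable or unquantifiable ratio. The severity depends on injection volume and retained liquid, so I would first spike standards into an extract of a rinsed blank filter. I would also switch to a brief, warm, osmotically matched rinse containing glucose and little phosphate, and drain the filter thoroughly.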